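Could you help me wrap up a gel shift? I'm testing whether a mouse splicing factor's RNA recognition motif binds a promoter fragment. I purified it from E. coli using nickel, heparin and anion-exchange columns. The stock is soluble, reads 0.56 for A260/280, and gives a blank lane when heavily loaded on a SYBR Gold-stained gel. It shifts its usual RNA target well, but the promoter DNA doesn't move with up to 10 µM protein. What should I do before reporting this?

You can proceed with an ordinary negative result. Bacterial RNA can hide DNA binding when it remains attached to a recombinant protein, but your low absorbance ratio and blank stained lane show that this stock has no meaningful amount. Digesting it with RNase should change little.

Repeat the titration independently, including a probe-only lane, your RNA target as the activity control, and a known DNA binder. If the outcome holds, state that the domain showed no detectable binding to this fragment at up to 10 µM in your buffer. Other DNA sequences remain untested.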